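A bacterium can survive ampicillin in minimal medium and never form a colony on rich agar, possibly because its weakened wall cannot stand the change. Returned to its original liquid without the drug, it grows. The plate scores it as dead for failing an additional challenge.

A cochlear-implant user's brain can follow shallow fluctuations in stimulation without producing the EEG response that marks a switch from steady to fluctuating pulses. Nobody knows why, but relying on that response understates sensitivity. In both cases, being detected takes more than having the property of interest.

**Exercise**

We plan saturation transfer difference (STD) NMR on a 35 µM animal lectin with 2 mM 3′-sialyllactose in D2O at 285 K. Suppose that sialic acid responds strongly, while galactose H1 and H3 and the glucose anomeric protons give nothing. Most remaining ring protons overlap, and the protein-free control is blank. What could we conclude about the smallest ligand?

**Solution**

Contact with the protein corresponds to survival or encoding. The additional challenge is to have a resolved, nonexchangeable proton within about 5 Å of protein protons. Galactose bound through O4 and C6 can fail it, because hydroxyl protons exchange away and the nearby carbon-bound protons are overlapped. Reading its silence literally could shorten the motif by a whole sugar.

We could conclude that sialic acid touches the protein, but not that it suffices. Galactose can be silent even at H3, where the linkage sits, yet furnish about 30% of the interface and be necessary for detectable binding.

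The earlier cases call for a different readout, whereas here we can keep the readout and vary the ligand. Mark the overlapped protons as undetermined, then run 6′-sialyllactose and 2-O-methyl-α-Neu5Ac under the same conditions. If both bind, sialic acid suffices. If neither does, galactose and its linkage probably matter. Failure of the isomer alone suggests a clash, and failure of the glycoside alone suggests contacts that tolerate either linkage. Report negatives as no detectable binding at 2 mM, and check them by competition.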